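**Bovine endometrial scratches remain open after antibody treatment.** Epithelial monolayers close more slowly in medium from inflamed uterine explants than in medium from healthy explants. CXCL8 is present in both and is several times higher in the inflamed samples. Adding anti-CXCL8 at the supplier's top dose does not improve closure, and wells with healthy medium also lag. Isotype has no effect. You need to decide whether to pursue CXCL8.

Try less antibody before dropping CXCL8. The lagging healthy wells suggest that migration needs some chemokine, so heavy blockade may have turned a surplus into a shortage. Repeat the scratches with dilutions no more than twofold apart, in both media, alongside matched isotypes. Test any second antibody separately and in combination. Select the smallest dose that returns inflamed wells to roughly the closure of healthy isotype wells while sparing healthy wells. This explanation is tentative, so check whether increasing additions of recombinant CXCL8 to healthy medium reproduce the delay.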